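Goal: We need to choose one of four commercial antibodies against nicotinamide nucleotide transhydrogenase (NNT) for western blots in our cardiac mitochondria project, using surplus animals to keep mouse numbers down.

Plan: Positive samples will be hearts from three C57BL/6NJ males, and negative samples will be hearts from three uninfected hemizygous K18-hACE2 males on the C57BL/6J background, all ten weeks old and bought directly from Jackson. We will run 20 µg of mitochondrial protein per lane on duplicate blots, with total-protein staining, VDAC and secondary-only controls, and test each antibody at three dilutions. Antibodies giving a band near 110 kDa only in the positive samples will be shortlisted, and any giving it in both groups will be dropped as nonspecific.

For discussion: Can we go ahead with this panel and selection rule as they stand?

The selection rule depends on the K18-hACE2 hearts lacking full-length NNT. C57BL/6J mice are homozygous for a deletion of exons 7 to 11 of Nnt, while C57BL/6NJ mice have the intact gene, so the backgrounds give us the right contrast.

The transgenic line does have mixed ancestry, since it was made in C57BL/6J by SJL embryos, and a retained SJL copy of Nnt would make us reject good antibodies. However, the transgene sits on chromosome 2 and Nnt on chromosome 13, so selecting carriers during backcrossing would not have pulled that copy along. But selecting for the transgene would not have removed it either. Has anyone actually typed these mice at Nnt? Hemizygosity describes only the transgene, and nothing in the plan tells us how thoroughly the rest of the genome was replaced. An intact copy therefore remains possible, even in animals shipped directly from Jackson.

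Our rule cannot tolerate that uncertainty. A band in both groups could mean either that the antibody binds something else or that it correctly detects NNT in mice we had mislabelled as deficient. More dilutions and duplicate blots would reproduce the same ambiguity, and we cannot use untested antibodies to validate their own negative controls.

We need independent evidence from DNA, which takes about a day and no extra animals. Before running the panel, we should test a tissue clip from every K18-hACE2 mouse with a PCR that detects both Nnt alleles. Hearts homozygous for the deletion can stay, and any others must be replaced with verified deficient tissue. Only then should a shared 110 kDa band count against an antibody.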